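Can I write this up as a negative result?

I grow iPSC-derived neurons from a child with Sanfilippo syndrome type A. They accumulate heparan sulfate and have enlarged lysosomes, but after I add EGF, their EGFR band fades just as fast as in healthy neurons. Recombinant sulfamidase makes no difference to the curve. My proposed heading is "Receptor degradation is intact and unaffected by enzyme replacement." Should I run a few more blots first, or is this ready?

**Best answer**

Your data support "EGFR degradation is preserved." More EGFR blots would sharpen that statement without broadening it.

A receptor disappears only after uptake, sorting, delivery and proteolysis, and receptors take different routes. Storage disease neurons can dispose of EGFR normally while failing to degrade the coxsackievirus and adenovirus receptor (CAR), whose uptake depends on lipid rafts, actin and dynamin. Enzyme replacement can restore CAR degradation. Your EGFR curve was already normal, so it had no room to show a benefit.

Spend your next differentiation this way:

1. Prepare healthy, patient and sulfamidase-treated patient neurons, with separate wells for EGFR and CAR. Add progenitors to examine stage dependence, but keep neurons as the main test, because progenitors can clear both normally.
2. Apply EGF for EGFR or recombinant canine adenovirus type 2 fiber knob protein for CAR. Use 200 ng/mL for 15 minutes at 4°C, then replace with ligand-free medium at 37°C.
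3. Lyse at 0, 0.5, 4 and 24 hours for EGFR, and at 0, 0.5 and 2 hours for CAR. These conditions come from progenitors, so tune them until healthy neurons show obvious loss. Losing roughly half the CAR is a reasonable target.
4. Blot, divide each receptor band by actin, divide that ratio by its time-zero value, and multiply by 100. Assess disease and treatment effects for each receptor independently.
5. Stain for receptor and LAMP1, starting around 30 minutes, to check arrival at lysosomes. Consider surface labeling and a lysosomal inhibitor too, since a lingering band could mean either failed entry or failed digestion.

If only CAR lingers, report a cargo-selective endolysosomal defect and say whether sulfamidase reverses it. If both disappear normally, name both in your heading.

The evidence for this pattern is limited and comes from mucopolysaccharidosis VII, and rafts are only a plausible explanation. You need the experiment to know what Sanfilippo neurons do.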